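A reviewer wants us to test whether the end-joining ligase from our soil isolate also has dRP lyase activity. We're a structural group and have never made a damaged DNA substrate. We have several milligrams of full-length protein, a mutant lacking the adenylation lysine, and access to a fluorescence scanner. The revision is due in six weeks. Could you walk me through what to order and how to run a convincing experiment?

Use a fluorescent gel assay for dRP release, which should take about three weeks including delivery.

1. Order an HPLC-purified 20-mer with a 5′-phosphorylated deoxyuridine and 3′ fluorescein, a template of about 40 bases, and two upstream oligos leaving either a one-base gap or a nick with every template base paired and the uridine dangling. Test both, since B. subtilis LigD, unlike Pol β, appears to need the gap filled, and yours may too. Get UDG, sodium borohydride and human Pol β.
2. Anneal with the unlabelled strands in 1.5-fold excess. Just before use, add UDG for 20 minutes at 37°C to create the labile dRP.
3. Incubate 50 nM DNA with 10 to 500 nM protein in 50 mM HEPES pH 7.5, 20 mM KCl and 1 mM DTT for 2 to 30 minutes at 30°C. Compare EDTA with 1 mM manganese, which may also allow sealing.
4. Add fresh borohydride to 100 mM for 30 minutes on ice to stabilise remaining dRP.
5. Run a 20% urea sequencing gel. Product runs just below substrate, matching the Pol β lane. Count any product that was then adenylated or sealed too. Subtract the no-enzyme background across three replicates.

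To exclude contamination, show that activity follows your protein through gel filtration and that adding 20 mM borohydride with the enzyme traps a fluorescent adduct of the expected size on SDS-PAGE.

Include your mutant, which avoids sealing, but don't use it as a negative control, as it may well retain lyase activity.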